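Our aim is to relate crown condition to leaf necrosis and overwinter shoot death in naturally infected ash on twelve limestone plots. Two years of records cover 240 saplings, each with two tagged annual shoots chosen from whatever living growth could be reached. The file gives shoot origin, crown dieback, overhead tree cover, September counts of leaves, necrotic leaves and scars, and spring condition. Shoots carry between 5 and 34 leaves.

Shoots will be classified before any averaging. Those with more than 20 leaves, typically collar sprouts on ruined saplings, can largely escape necrosis and winter death. Pooling would therefore flatter the worst crown class: if a fifth of its shoots were sprouts that all survived, its mortality would read a fifth too low.

1. We will inspect both outcomes by leaf count and origin within each plot and year, since the pattern and its threshold are provisional.
2. Very vigorous shoots will be analysed apart or, if scarce, omitted and tallied.
3. Deaths from girdling beneath the annual growth will be coded as missing.
4. Ordinary shoots will enter linked binomial logit models with tree and plot-by-year random effects. Necrosis will depend on crown status and cover. Mortality will also depend on necrosis probability and defoliation.
5. A secondary fit will include every shoot. Should all n sprouts survive, we will give 3/n as an approximate upper 95% mortality limit, which is optimistic under clustering.

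Further tagging will use ordinary branch terminals and symptomatic replacement saplings. Healthy sprouts will not be interpreted as evidence of resistant trees.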